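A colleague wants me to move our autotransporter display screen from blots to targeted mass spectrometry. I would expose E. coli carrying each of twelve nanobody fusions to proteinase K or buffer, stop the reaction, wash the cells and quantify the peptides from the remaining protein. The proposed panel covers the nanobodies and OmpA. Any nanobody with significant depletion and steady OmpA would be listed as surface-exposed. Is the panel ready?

A more precise instrument still cannot tell me where the protease acted. On blots of MC1061 expressing nanobody fusions, SurA can nearly halve with OmpA almost untouched, and a fusion can drop equally without surface staining. My screen's background may differ, so I need to measure it for every clone.

I will add peptides from soluble periplasmic SurA and calculate digested-to-mock ratios within each culture. Only nanobodies depleted clearly more than their own culture's SurA will go forward, and I will list them as displayed once unpermeabilized cells stain.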